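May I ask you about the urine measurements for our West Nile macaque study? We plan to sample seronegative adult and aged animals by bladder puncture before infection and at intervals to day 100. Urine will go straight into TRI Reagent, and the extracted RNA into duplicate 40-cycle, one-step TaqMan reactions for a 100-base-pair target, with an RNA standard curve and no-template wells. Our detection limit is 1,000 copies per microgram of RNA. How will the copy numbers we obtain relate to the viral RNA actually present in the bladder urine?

Your copy numbers should be a fair measure of the viral RNA in the bladder urine, expressed per microgram of recovered RNA. They will probably run somewhat low in absolute terms, because extraction never recovers everything.

I did wonder whether the preservation step could generate a signal of its own, but what would that require? A TaqMan reaction fluoresces when the primers amplify a sequence that the probe recognises, so the preservative would have to supply West Nile sequence or let the virus multiply after collection. TRI Reagent is essentially phenol and guanidinium thiocyanate. It contains no template, and it lyses virions and cells and inactivates RNases on contact. It therefore holds the RNA at about the level present when you drew the sample, and any reagent carried through extraction would inhibit the reaction and lower the count.

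The design backs that up. Urine taken from the seronegative animals before infection goes through the same reagent and extraction, so a signal caused by routine handling would appear there too, while the no-template wells cover the PCR reagents. Bladder puncture avoids material from the skin, faeces and cage, and a 100-base-pair target is short enough to tolerate some fragmentation of the RNA before collection.

As for the numbers themselves, an RNA standard curve goes through reverse transcription as well as amplification, so it accounts for both steps. Adult and aged animals are processed alike, which makes the comparisons between groups and across time reasonable. Samples below 1,000 copies per microgram should be reported as below the detection limit, and if you also want copies per millilitre, you can convert using the total RNA yield and the urine volume.

I would go ahead as planned, and read a reproducible signal above your limit as viral RNA that was present in that animal's urine.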